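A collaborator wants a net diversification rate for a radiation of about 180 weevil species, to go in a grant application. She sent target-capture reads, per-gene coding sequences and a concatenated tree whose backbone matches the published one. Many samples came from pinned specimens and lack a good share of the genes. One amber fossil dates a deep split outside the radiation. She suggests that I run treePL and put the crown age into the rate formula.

Ignoring extinction, the rate is ln(180/2) divided by crown age, so an age that is half again as old cuts the rate by a third. Sequence processing alone can cause a shift that large. If it affects distant outgroups or patchy specimens disproportionately, it changes the crown's depth relative to the fossil node. The matching backbone does not exclude this, and bootstraps all inherit the same processing.

My first task is therefore to date several matrices. I will align the same genes and samples with both a nucleotide and a codon-aware method, then require 15%, 50% or 80% of genes per specimen, adjusting to keep the taxa that define both nodes. For each matrix I will re-estimate branch lengths, cross-validate smoothing and date bootstraps with the calibration unchanged. Then I will vary the fossil age and clock model on the preferred, youngest and oldest versions.

Evidence on how often large shifts occur is thin, so only these runs can tell me about the weevils. She will get a rate for every defensible version, with the sensitivity range stated first.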